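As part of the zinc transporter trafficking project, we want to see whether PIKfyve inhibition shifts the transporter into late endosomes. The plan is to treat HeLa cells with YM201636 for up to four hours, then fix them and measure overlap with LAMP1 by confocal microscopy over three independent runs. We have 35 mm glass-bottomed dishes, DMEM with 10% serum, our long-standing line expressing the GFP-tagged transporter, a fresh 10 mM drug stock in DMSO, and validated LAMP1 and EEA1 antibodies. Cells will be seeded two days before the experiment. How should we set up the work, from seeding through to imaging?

PIKfyve inhibition should swell endosomes and lysosomes within an hour or two, giving us a visible sign that the drug is working. Around 800 nM should be enough in complete medium, so we have little reason to remove serum and disturb both trafficking and zinc supply. Serious toxicity seems unlikely within four hours.

Acid could quench GFP facing the endosomal lumen, but fixation and permeabilisation remove the pH gradient, so that should matter little. Tagging and overexpression could affect localisation, although both treatment groups share the same established line. The more credible risk is that swelling changes pixel overlap without moving any transporter, since small puncta become large, resolvable rings. We cannot be sure which way that would bias a correlation coefficient. The fraction of cellular GFP within whole LAMP1 compartments should be less sensitive to shape, and EEA1 will help distinguish swollen early endosomes.

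We will seed about 100,000 cells per dish in 2 mL of DMEM with serum, aiming for 60 to 70% confluence two days later. Using an intermediate dilution, we will give 800 nM drug for one, two or four hours, staggered to finish together alongside matched four-hour DMSO controls. We will fix in warm 4% formaldehyde for 15 minutes, block and permeabilise with BSA and 0.1% saponin, and stain parallel dishes for LAMP1 or EEA1 with far-red secondaries, keeping saponin present. Then we will collect sequential confocal stacks at fixed, unsaturated settings for about 30 cells per condition, chosen without looking at overlap. Our readout will be the fraction of each cell's GFP inside filled marker outlines, reported alongside the volume those outlines occupy, with the three run means serving as replicates.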